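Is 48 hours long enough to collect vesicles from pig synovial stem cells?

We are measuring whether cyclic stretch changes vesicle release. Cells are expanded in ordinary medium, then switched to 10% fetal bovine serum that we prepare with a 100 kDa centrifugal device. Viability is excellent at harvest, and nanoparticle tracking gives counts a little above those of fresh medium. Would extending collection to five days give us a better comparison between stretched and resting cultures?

The 100 kDa cutoff is what stands out here. That membrane traps most of the serum's protein along with its vesicles, so your 10% medium may carry only as much protein as 1–2% ordinary serum. Growth factor activity falls too. Stem cells can remain perfectly viable under those conditions while their growth slows, and five days could simply prolong the shortage. Not every culture suffers, but viability cannot tell you whether yours does.

I would switch to precipitation with polyethylene glycol (PEG) before extending anything. It leaves a similarly low particle background and preserves roughly half the protein.

Dissolve PEG 6000 at 50% w/v and sterilize it. Blend 50 mL with 200 mL serum for a final 10%, and let it sit at 4°C overnight. The next day, give it 30 minutes at 1,500 × g, draw off the supernatant and sterile-filter it. Use this at 5%, since its performance at your usual 10% is untested. That corresponds to 4% starting serum, with no more than 0.5% PEG.

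Measure particles and protein before and after treating each lot, adjusting for the added volume. Divide the percentage of particles cleared by the percentage of protein lost, and expect somewhere around two. If the background is still too high, work through 10–16% PEG and stop at the first adequate concentration, because protein losses rise with it.

Next, compare five-day growth with growth in 4% untreated serum. The recipe comes from a single laboratory and cell type, so your pig cells need their own check. If they keep up, the longer collection is reasonable.

For both stretched and resting conditions, process cell-free chambers identically. Conditioned minus blank estimates yield, while conditioned divided by blank indicates purity. Remember that the instrument also counts aggregates and lipoproteins.

Residual PEG might affect vesicle release, contents or uptake, and later bioassays need PEG-only and blank controls. For a PEG-free alternative with more bovine particles, dilute serum to 25% and ultracentrifuge for 18 hours at 120,000 × g.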